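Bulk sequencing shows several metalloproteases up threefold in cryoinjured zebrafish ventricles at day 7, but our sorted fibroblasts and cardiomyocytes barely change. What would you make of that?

My best bet is that the metalloproteases come from cells you didn't sort, especially macrophages. They are plentiful in the wound at day 7 and can express mmp9 and mmp13a strongly, so their arrival could triple the bulk signal without any cell changing its expression. Neutrophils, activated endocardium and any epicardium outside your fibroblast gate are also candidates.

Next comes a change in proportions among the cells you did sort. Injury kills cardiomyocytes and expands fibroblasts, so fibroblast transcripts such as mmp2 can rise in bulk while staying flat per cell. The third possibility is the sort itself. Activated fibroblasts can stay trapped in the scar or be missed by your reporter, and warm digestion can induce metalloproteases in controls, flattening the difference.

The quickest check uses data you already have. Look in the bulk for mpeg1.1 and mfap4 (macrophages), mpx (neutrophils), kdrl (endothelium and endocardium), and tcf21 and postnb (epicardium and fibroblasts), and see which track the proteases across samples. Then examine abundance in the sorted cells. Barely detectable proteases point to a missing population, whereas high but flat levels in fibroblasts point to expansion. If postnb rises in bulk but not in sorted fibroblasts, you probably lost the activated ones and need a fuller digest or broader gate. High fosab and heat shock transcripts in sorted controls would make me try a cold protease digestion.

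To settle it, run HCR or RNAscope for your top two or three genes alongside macrophage and fibroblast markers, on four or five hearts each from sham and day 7 fish. Score both the number of positive cells and the signal per cell, and include a no-probe section because the wound autofluoresces.

If that is ambiguous, repeat the sort and run qPCR on every fraction, including the negative cells, the unsorted suspension and whatever stays on the strainer. The missing signal may well be in the material you normally discard. Include whole blood too, since fish red cells are nucleated and any trapped in the wound might contribute protease transcripts. That is uncertain in zebrafish, so if blood is positive, test purified red cells to exclude leukocytes.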